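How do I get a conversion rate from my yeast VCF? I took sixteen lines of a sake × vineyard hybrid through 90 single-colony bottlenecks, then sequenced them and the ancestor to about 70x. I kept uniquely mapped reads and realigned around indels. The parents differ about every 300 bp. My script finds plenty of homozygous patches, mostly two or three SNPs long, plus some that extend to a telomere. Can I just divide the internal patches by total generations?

Hold off on dividing, because those tiny patches are your least trustworthy calls and would dominate the answer. A diploid can be wrongly called homozygous even with your depth and processing. Nearby SNPs often sit on the same reads, so their agreement is weaker evidence than it seems, and you have tens of thousands of chances for error per line.

First, restrict the VCF to positions heterozygous in your ancestor and callable in all sixteen lines. Rebuild the runs, requiring the same parent throughout, and look for depth changes indicating deletions or lost chromosomes. Unchanged depth does not show that a patch is real.

Next, keep runs with ten or more SNPs, and only afterward merge neighbors. Put the rest in a candidate file, without calling them conversions or including them in the rate. Filter by SNP number, since a physically short tract can be well supported where markers are dense.

Then find out whether ten is right for you. It is a rule of thumb with a thin basis, and a modern caller might allow fewer. Sporulate several of your lines and sequence a full tetrad from each, as haploids are much easier to call. True homozygosity gives 4:0. If you see 2:2, or the odd 3:1 from meiotic conversion, both alleles were still there.

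For each SNP count, divide the patches contradicted by the patches tested. Take the smallest count from which failures stay at zero. If n independent patches pass without a failure, your 95% upper error limit is around 3/n, so you need about sixty to claim under 5%.

Use that threshold on every line with comparable data, even those that never yield four live spores. Now divide accepted tracts by summed generations, and show how other thresholds change the result. Report shorter patches separately if spores or Sanger reads confirm them.

At your spacing, ten markers span about 9 × 300 bp, or 2.7 kb, so you will miss many smaller conversions. Call your figure a tract rate, too, because one tract may reflect several repair events.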